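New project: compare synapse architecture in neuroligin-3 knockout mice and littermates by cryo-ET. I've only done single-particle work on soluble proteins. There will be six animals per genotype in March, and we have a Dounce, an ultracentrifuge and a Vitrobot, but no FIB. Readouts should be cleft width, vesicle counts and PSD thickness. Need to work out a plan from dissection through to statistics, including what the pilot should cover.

I'd plunge-freeze fresh synaptosomes, which are thin enough without a FIB, and pilot everything on two or three spare mice before March.

1. Choose one region, such as hippocampus, and use age-matched male littermates, since Nlgn3 is X-linked. Process one knockout and one control together, blinded, alternating the order.
2. Homogenise in ten volumes of ice-cold 0.32 M sucrose, 5 mM HEPES, pH 7.4, with protease inhibitors, using about ten gentle strokes. Spin at 1,000 g for 10 minutes, then spin the supernatant at 12,000 g for 15 minutes.
3. Layer the resuspended pellet over 0.8 and 1.2 M sucrose, spin at about 80,000 g for an hour, and collect that interface. Dilute gradually and wash into physiological saline, because sucrose kills contrast. Percoll is quicker and osmotically gentler if terminals look shrunken.
4. Freeze within about four hours on glow-discharged R2/2 grids with 10 nm gold, starting near 0.5 to 1 mg/ml protein. Make six to eight grids per animal.
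5. Target terminals with attached postsynaptic membranes and edge-on clefts. Collect at 300 kV with an energy filter, dose-symmetrically to ±60 degrees in 3 degree steps, using about 3 Å pixels, 120 e/Å² total and 4 to 5 µm underfocus.
6. Reconstruct in IMOD or AreTomo. Score each postsynaptic side as a sealed compartment, an open patch or uncertain. Excitatory clefts can widen at open patches even with a clear PSD, so a different mixture could mimic a genotype effect. Measure cleft width between segmented membranes and PSD thickness from density profiles with a fixed threshold rule. Count vesicles within a set distance of the active zone, per unit area, since terminals are often incomplete.
7. Aim for 15 to 20 synapses per animal, and fit a mixed model with animal and pair as random effects. For cleft width, include postsynaptic class and report each separately. Your n is six, which reliably detects only differences approaching two between-animal standard deviations.

The pilot should settle dilution, blotting, inclusion rules, measurement repeatability and usable yield. Compare open and sealed terminals too, since widening may not occur after purification and return to saline. If they differ, favour sealed ones for cleft width, trying the first supernatant if they're scarce. Budget initially for two to three tilt series per usable synapse. Treat PSD thickness most cautiously, because it increases within minutes of ischaemia, so keep the time from decapitation to cold buffer short and constant.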